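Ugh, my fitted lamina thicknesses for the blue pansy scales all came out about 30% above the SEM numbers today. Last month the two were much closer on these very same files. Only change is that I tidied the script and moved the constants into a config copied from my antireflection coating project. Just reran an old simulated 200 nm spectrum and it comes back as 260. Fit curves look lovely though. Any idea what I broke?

My bet is that the config replaced your chitin refractive index with a coating value. The fit mostly constrains index times thickness, so a low index inflates thickness while the peaks still line up. Getting 260 from 200 implies about 1.20 instead of 1.56, close to the ideal antireflection index for glass. The simulated spectrum clears your samples and SEM.

Print the values the fitting function actually receives, then check these in order:

- The film index should be about 1.56, or your previous dispersion formula. Look for a generic name like n being overwritten, or a square root of the substrate index.
- The incidence angle should be near zero for a normal microscope measurement. Magnesium fluoride's 1.38 alone gives about 226 nm, but combined with 45 degrees it gives about 263.
- The media on both sides should match last month's, normally air. An inherited glass substrate changes the fringe contrast and can swap maxima and minima.

Restore one value at a time until the simulation returns 200 nm. If none does, compare against the old script, especially the wavelength units and phase term. Then refit the real files rather than dividing by 1.3, and keep that simulated spectrum as an automatic test. Plot any fitted amplitude factor too, since it can hide a wrong index behind a lovely curve.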